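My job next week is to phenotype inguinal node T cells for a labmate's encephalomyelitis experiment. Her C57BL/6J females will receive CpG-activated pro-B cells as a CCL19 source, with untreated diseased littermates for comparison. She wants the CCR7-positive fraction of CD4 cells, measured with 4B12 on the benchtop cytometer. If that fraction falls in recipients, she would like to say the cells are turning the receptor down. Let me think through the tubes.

I should expect that fall even without a change in expression. With this extra CCL19 in the node, ligand covers CCR7 and the antibody binds less, and stripping briefly with acid largely erases the group difference. Since not every lab gets the same result, I will test it on her cells with two tubes per animal.

One tube goes into 0.2 M acetic acid with NaCl and then back into neutral buffer. I need to verify the salt in a standard stripping protocol, because the stated 0.5 mM conflicts with the customary 0.5 M. My starting guess for exposure is 15–60 seconds on ice, cut shorter if the littermates' signal drops. The second tube goes through identical motions without acid, which accounts for any recovery from handling.

After 10 minutes of Fc block at room temperature, I will stain both, with isotype controls. I expect recipients to approach their littermates only after acid. On that result, I will give her both percentages and tell her to write that CCR7 is masked.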